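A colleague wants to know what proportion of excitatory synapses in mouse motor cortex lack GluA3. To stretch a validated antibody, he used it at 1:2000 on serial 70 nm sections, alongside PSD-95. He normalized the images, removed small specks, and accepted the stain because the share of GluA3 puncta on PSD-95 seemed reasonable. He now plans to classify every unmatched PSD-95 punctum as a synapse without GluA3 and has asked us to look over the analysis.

The classification should wait until he shows that 1:2000 preserves synapse detection. His quality check cannot establish this. With normalized, size-filtered images, dilution removes matched and unmatched receptor puncta at similar rates. Their ratio can survive a hundredfold dilution that erases about half or more of the detections, and he would call every missed synapse GluA3-negative.

He should stain neighboring ribbons at 1:25, 1:125, 1:625 and 1:2000 and process them identically. That means converting each channel's z-scores to standard normal cumulative probabilities, multiplying over 0.2 × 0.2 µm, and requiring two consecutive sections. He should then combine channels within 0.2 µm and hold one cutoff, beginning at 0.9 and confirmed by eye.

The deciding plot is GluA3-positive synapses per µm³ against dilution. If stronger staining recovers more without substantially lowering the synaptic share, he should restain at that strength. Densities far above 1 per µm³ would suggest nonspecific binding.

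He should plot the share too, as evidence for its constancy is slim. Even after titration, unmatched synapses are best described as having no detectable GluA3.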